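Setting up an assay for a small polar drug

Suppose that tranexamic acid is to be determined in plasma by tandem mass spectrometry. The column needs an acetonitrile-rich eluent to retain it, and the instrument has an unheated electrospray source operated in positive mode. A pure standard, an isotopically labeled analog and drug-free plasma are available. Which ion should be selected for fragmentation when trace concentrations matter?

The molecular weight suggests [M+H]⁺ at m/z 158, but most of the signal lies at m/z 199, in the acetonitrile adduct [M+ACN+H]⁺. In 80% acetonitrile, the protonated molecule is roughly a tenth as intense as the adduct at 0.1 mL/min, and less than a hundredth at 0.4 mL/min. Monitoring it alone makes the drug seem to ionize badly.

Selection therefore begins with a full scan of a standard eluting from the column under the intended conditions. Look for a co-eluting ion 41 units above [M+H]⁺. Do the same with other amines, heated probes or other instruments, for which adduct dominance is not established.

The adduct is a usable precursor in plasma when an isotope-labeled internal standard is present. Measure 199.3 → 95.1, confirm with 199.3 → 123.2, and build the calibration from area ratios to the labeled analog's adduct.

Where the scan reveals little adduct, retain [M+H]⁺. Where it reveals much, analyze plasma spiked near the required limit with both precursors in a single batch, and adopt the one with better signal-to-noise, accuracy and precision.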